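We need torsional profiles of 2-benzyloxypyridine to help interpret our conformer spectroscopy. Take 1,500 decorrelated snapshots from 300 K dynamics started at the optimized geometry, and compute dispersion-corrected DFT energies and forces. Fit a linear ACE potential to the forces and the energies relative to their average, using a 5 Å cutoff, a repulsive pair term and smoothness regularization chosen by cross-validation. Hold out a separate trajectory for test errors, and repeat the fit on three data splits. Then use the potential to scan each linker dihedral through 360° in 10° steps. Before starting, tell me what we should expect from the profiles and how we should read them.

The 300 K dynamics will give me realistic geometries, but it also decides which geometries the fit never sees. The phenyl group should turn fairly freely, and the O–CH2 bond may visit both anti and gauche wells. The pyridyl–oxygen bond is different, because conjugation and lone-pair repulsion favour having the CH2 beside the nitrogen. I would guess that its barrier is around ten times the thermal energy or more, so my snapshots may cover only a narrow part of that rotation.

The repulsive term should prevent atoms from collapsing together, but it says nothing about lost conjugation. Regularization suppresses wiggles, which also makes an unsupported curve look believable. Subtracting the mean energy is harmless within the sampled region, but with shrunken coefficients it may draw unfamiliar geometries towards ordinary thermal energies. I therefore suspect that the high barriers will come out too low, although overshoots and false minima are possible too. The 5 Å cutoff troubles me less, since it spans each torsion and the closest contacts between rings, losing mainly weak dispersion.

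My validation would not expose the gap. A separate trajectory will probably occupy the same wells, and three splits share the same missing angles. I could get small test errors and three matching profiles that are all wrong at the barriers or in a second conformer.

I expect the present plan to give good shapes near populated minima and unreliable heights elsewhere. Before fitting, I will replace about 500 of the snapshots with ones from restrained dynamics spread around the full rotation of all three linker dihedrals. I will then compute DFT energies at the 108 relaxed scan geometries, keeping them out of training. Only where the two curves agree to about 1 kJ/mol will I use the profiles to support conformer assignments, and closer conformer energies will count as unresolved.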